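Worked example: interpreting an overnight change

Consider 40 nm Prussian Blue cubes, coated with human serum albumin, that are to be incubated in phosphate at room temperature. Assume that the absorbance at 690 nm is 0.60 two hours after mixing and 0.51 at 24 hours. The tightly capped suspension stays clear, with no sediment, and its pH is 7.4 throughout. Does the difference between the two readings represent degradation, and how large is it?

Fading can mislead when a comparison spans the move from mildly acidic water into this buffer. That move cuts the peak by about a fifth through a reversible acid-base response, which is easily mistaken for breakdown. The response takes only seconds, however, and here the earlier reading comes two hours later. With the pH constant, it contributes nothing to the difference.

The usual interpretation therefore holds. Since 100 × 0.51 / 0.60 = 85%, report a 15% loss of absorbance through degradation between 2 and 24 hours.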